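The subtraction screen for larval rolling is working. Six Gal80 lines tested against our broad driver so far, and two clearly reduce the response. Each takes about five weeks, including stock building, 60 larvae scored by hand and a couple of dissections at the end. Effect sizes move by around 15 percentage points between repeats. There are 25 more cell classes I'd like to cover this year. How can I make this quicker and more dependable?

Move the dissections to the start, and stop building a stock for each line. Make one tester stock carrying the driver and a fluorescently tagged effector, then cross each Gal80 to it and use the F1, with Tb or fluorescent balancers for genotyping. If that stock is sick, hold it over a Gal80 balancer.

Image about five nervous systems per cross, with a class marker, before any behaviour. Gal80 lines often repress only part of their class, so your four negatives mean little unless the targeted cells really went dark. Check the two hits for losses outside the intended class too. Where repression is incomplete, try a class-specific LexA driving LexAop-Gal80. A Gal80 from another gene those cells express may also repress better, but image it too, since its coverage can differ.

Much of your scatter is sampling. With 60 larvae per group and rolling near 50%, a difference has a standard error of about nine points, so screen for effects of 30 points or more. Run five or six lines per batch, each with same-day controls lacking Gal80 and a known hit. Standardise age with four-hour egg collections, film groups of 10 to 15, and score blind or with a tracker checked against your hand scores.

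Retest candidates with about 150 larvae across three independent crosses, then confirm with a direct driver or split-Gal4. Overlapping batches should cover all 25 classes in three to four months once the stocks are ready.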